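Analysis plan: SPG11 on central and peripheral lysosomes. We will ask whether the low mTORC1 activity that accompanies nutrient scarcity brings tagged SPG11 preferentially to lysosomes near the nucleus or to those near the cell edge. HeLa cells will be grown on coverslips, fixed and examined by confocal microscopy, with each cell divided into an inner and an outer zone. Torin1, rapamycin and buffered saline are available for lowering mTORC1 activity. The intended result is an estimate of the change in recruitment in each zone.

Groups. Starvation and drug treatment will be analyzed as different perturbations and will never be pooled into a "low mTORC1" group. In cultured human cells, an hour of starvation increases lysosomal recruitment of AP-5/SPG11/SPG15. In fed HeLa cells, Torin1 or rapamycin instead takes tagged SPG11 below its baseline. Pooling would average a gain with two losses, and using a drug alone would reverse the overall answer.

Treatments. Each of three replicates will contain four conditions, run together for 1 h at 37°C. These are complete medium, medium with 250 nM Torin1, medium with 200 ng/ml rapamycin, and PBS containing calcium and magnesium after three washes.

Staining. Cells will be fixed in 3% formaldehyde, permeabilized with 0.1% saponin and stained for tagged SPG11 together with mTOR. Parallel coverslips will be stained with LAMP1 to identify lysosomes and show their distribution between zones.

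Measurement. We will acquire unsaturated images with identical settings from at least 20 cells per condition in each replicate. One threshold and one rule for drawing zones will apply to every image. The outcome will be the SPG11 puncta count, per cell and per zone. Overall brightness will not be scored, since released protein can make cells appear brighter.

Expected patterns. Across the whole cell, starvation should raise SPG11 counts and release mTOR, while the drugs should lower SPG11 counts and leave mTOR on lysosomes. Opposite changes will not be grounds for excluding a replicate. We will describe mTOR location for each group without using it to infer SPG11 recruitment, which it does not reliably predict.

Contrasts. Within each replicate, we will subtract the fed mean from each treatment mean in each zone and present the differences beside the LAMP1 distribution. The two drug contrasts will be reported as responses to mTOR inhibitors. The primary result will be starved minus fed, compared between the inner and outer zones.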